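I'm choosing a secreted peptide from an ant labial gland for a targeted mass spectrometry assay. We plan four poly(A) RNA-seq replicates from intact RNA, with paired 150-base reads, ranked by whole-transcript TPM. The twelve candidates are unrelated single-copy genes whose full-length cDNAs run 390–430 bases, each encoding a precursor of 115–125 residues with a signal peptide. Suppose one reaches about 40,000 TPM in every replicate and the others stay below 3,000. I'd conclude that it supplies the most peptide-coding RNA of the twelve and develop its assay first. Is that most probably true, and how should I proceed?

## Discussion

The gap is more than thirteenfold, so I'm asking what could produce 40,000 TPM other than abundant coding message. A whole-transcript count can mislead when reads pile onto a long untranslated region or a shorter noncoding isoform. Here, though, 115 to 125 codons occupy about 345 to 375 bases of a transcript of roughly 410. Almost any 150-base read must overlap the coding sequence substantially, leaving little room for that explanation. Misassignment among the candidates is also unlikely with unrelated single-copy genes, and an overlapping antisense transcript would have to be extraordinarily abundant to account for the signal.

Next, could a rival be plentiful yet barely counted? Short transcripts can be lost during size selection, and their effective length corrections are sensitive to insert size. But all twelve are nearly the same length, so they should suffer similarly. Intact RNA limits the end bias from poly(A) selection. Differences in GC content or tail length could shift individual estimates, and replication would not reveal that, but I would not expect them to reverse a gap this large.

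What remains is the step from RNA to detectable peptide. Translation, processing, storage and ionisation all vary, so the leading transcript need not give the strongest mass spectrometry signal. That doesn't undermine your conclusion, which is about RNA, and RNA abundance is a sensible basis for choosing where to start.

So yes, it very probably supplies the most peptide-coding RNA of the twelve, and I would develop its assay first. Proceed as usual by choosing unique peptides from the predicted mature product, excluding the signal peptide, confirming them in gland extract or secretion, and then ordering labelled standards for those you detect.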